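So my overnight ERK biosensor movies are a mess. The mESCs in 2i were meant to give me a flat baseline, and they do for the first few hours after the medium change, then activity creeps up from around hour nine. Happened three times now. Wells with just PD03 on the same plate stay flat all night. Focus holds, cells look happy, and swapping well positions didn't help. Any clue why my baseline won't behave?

I'd first suspect real ERK rebound. With CHIR present, phospho-ERK can return from about eight hours after feeding despite 1 µM PD03, while PD03 alone keeps it suppressed. That fits your timing, but it isn't seen everywhere, so confirm it in your cells. Simple PD03 decay is unlikely, since those wells stay flat.

The next candidate is that your sensor is reporting something other than ERK. Both ERK-KTR and EKAR-type FRET sensors can respond to CDK activity, giving a slow, MEK-independent rise as cells approach mitosis. CHIR could change cell cycle timing enough to expose that in 2i, though that part is a guess. In your existing movies, align single-cell traces to division. A climb that resets at mitosis points to CDKs. CHIR also makes colonies dome, which can mix nuclear and cytoplasmic signals despite perfect focus, so check your masks in the late frames, especially with a KTR.

The quickest test is to spike in a different MEK inhibitor, such as 100 nM to 1 µM trametinib, once the creep is clear, with DMSO in a sister well. A fall within an hour means real ERK activity. Back that up with a phospho-ERK blot of both conditions at 2 and 14 hours. In another well, try 10 µM RO-3306, where a fall implicates CDK1.

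If it's real, use PD03 alone in serum/LIF as your baseline. If your experimental conditions contain CHIR, keep the 2i wells and try raising PD03 from the usual 1 µM to 2 µM, making both media fresh from one base and checking that the trace stays flat all night. If it's CDK crosstalk, exclude the premitotic hours or move to EKAREN4 or EKAREN5, which were designed to reduce it. For doming, plate sparsely on laminin and use a narrower cytoplasmic ring.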